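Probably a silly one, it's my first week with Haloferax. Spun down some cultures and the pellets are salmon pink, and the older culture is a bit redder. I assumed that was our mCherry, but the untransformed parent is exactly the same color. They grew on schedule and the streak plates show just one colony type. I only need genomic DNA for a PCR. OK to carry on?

Yes, carry on. Salmon pink is the normal color of Haloferax, which makes carotenoid pigments, mainly bacterioruberin, in its membrane. Older cultures often look redder, and the matching parent shows that the color isn't coming from mCherry. Normal growth and a single colony type are reassuring too, and the pigment won't interfere with your PCR.

For a routine PCR, you can usually skip a full DNA prep, because the cells burst in water.

1. Spin down 100 to 200 µl of culture and remove all the medium you can, since leftover salt inhibits the polymerase.
2. Resuspend in 200 to 500 µl of sterile water. It may turn viscous, which is just released DNA.
3. Heat at 95 °C for 10 minutes, spin briefly, and use 1 µl of supernatant in a 25 to 50 µl reaction.

The genome is about 65% GC, so use your polymerase's GC buffer or add 3 to 5% DMSO. If you get no band, try a tenfold dilution of the lysate first, as too much template or salt is a common cause. For long amplicons or DNA you want to keep, use a genomic DNA kit or the spooling method in the Halohandbook, a free protocol collection worth having in your first week.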